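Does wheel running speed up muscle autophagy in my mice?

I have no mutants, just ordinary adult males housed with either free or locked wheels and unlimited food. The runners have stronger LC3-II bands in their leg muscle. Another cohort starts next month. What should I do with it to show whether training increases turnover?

Stronger bands could also mean slower clearance. Within each housing group, measure colchicine-minus-vehicle LC3-II, injecting 0.4 mg/kg intraperitoneally at 0 and 24 hours and sampling at 48. Then compare those increments.

First, though, confirm that colchicine raises LC3-II in your fed, sedentary mice. It usually does, making fasting unnecessary, but some labs get no increase. If yours gets none, or you want fasting-induced flux, add approved, closely monitored groups fasted as briefly as works during dosing. They cannot settle basal flux. Don't try more drug, because 0.6 mg/kg can kill mice.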